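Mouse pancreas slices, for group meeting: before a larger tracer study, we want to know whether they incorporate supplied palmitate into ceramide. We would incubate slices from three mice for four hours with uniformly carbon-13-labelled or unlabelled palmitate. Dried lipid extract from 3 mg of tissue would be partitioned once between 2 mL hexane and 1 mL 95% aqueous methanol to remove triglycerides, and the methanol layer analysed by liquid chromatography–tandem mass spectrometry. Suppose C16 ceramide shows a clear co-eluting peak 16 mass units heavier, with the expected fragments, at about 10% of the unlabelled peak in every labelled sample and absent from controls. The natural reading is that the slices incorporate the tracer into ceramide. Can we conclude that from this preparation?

Your instrument registers a molecule that elutes with C16 ceramide, fragments like it and weighs 16 units more, so the question is whether anything but tracer incorporation could produce that.

An extra oxygen also adds 16 units, but a hydroxylated ceramide should elute differently and would appear in the controls, which received palmitate too. Natural carbon-13 gives essentially nothing that far above the parent mass, and would likewise be present in both groups. Leftover tracer could form an adduct in the source, but that would not plausibly match ceramide in both retention and fragments. A labelled complex sphingolipid could break down to ceramide there, but it would normally elute separately, and its label would have passed through ceramide anyway.

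Could the molecule form during the work-up? Free palmitate would have to make an amide bond with sphingosine, which needs activation, an enzyme or harsh heating. Drying and solvent partition are not a credible route to a peak 10% the size of the unlabelled one.

The single partition might lose some ceramide to the hexane, although its hydroxyl and amide groups favour the methanol layer far more than triglycerides do. More importantly, labelled and unlabelled ceramide partition practically identically, and because they co-elute they suffer the same ion suppression. Losses could hide a weak signal, but they could not create yours or appreciably shift the ratio.

Finally, palmitate can supply either the acyl chain or the sphingoid backbone, and each adds 16 units. Both count as incorporation, so your question does not depend on which occurred, though the 10% is a peak ratio and not a synthesis rate.

So yes, that result in all three mice would support the conclusion that the slices incorporate supplied palmitate into C16 ceramide. Go ahead with the preparation as planned.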